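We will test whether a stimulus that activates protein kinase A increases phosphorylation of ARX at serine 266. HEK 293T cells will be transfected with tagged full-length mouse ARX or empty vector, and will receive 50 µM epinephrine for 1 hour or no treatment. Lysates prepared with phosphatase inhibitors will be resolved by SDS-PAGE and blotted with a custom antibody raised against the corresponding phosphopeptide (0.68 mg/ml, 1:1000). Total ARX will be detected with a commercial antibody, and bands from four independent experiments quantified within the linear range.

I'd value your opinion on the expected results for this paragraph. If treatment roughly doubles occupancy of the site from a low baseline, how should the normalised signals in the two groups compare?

The phospho signal divided by total ARX should track the fraction of molecules modified, with differences in transfection cancelling out. A low baseline leaves room for a doubling, and the bands are being measured in the linear range.

My main question is whether the custom antibody also sees unphosphorylated ARX or another phosphosite, which the empty vector lanes cannot reveal. As a rough illustration, if occupancy rises from 5% to 10% and the unmodified protein binds 1% as well, I get about 1.8-fold. To fall to 1.5-fold, the off-target signal would have to equal the whole basal serine 266 signal. That is possible with a poor antibody, but purified phosphopeptide antibodies usually discriminate well, and nothing here suggests otherwise. Recognition of another site would generally require similar flanking residues. I would include an S266A mutant to document specificity, without changing my prediction.

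I therefore expect the phospho-ARX to total ARX ratio to be about twice as high with epinephrine, or approximately 2 with untreated cells set to 1. Any background binding would bring it slightly below that. Total ARX should be similar in both groups, and the empty vector lanes should show no band for tagged ARX.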